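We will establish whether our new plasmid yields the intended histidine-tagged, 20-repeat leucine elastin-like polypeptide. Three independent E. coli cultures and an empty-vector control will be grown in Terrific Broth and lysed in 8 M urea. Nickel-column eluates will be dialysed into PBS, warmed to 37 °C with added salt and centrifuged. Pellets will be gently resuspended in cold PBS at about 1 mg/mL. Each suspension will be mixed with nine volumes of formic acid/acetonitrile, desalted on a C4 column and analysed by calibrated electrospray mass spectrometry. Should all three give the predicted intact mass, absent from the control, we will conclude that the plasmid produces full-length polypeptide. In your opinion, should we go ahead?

The claim is that full-length polypeptide gets made, so we should ask whether any step could hide that product or imitate its mass.

Urea slowly forms cyanate, which can carbamylate amino groups and add 43 daltons. Concentrated formic acid can add formyl groups at 28 daltons each. Both reactions depend on time and temperature, however, and here the urea is removed before warming and the acid is followed by desalting. The repeats also lack lysine, serine and threonine, leaving few reactive sites outside the tag. We would expect at most recognizable satellite peaks beside the parent. Removal of the initiator methionine is similarly predictable from the sequence.

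Next comes the polymer's own phase behaviour. Leucine makes it hydrophobic, so it may separate during dialysis, and the salted pellet may not fully redissolve in cold PBS. That would matter if we clarified the sample and analysed only the supernatant. Instead, we take the suspension itself into nine volumes of formic acid and acetonitrile, which should dissolve aggregates well. Some protein may stick to the dialysis membrane, but roughly 0.1 mg/mL after dilution is ample for electrospray.

Phosphate and salt would suppress ionization, but the C4 step removes them. Too much acetonitrile could weaken retention there, although that would give an obvious lack of signal and could not produce a false match.

Finally, nickel binding and thermal precipitation could favour full-length chains over truncated ones. That would undermine a claim about purity, but we are only claiming that the intended product is present. One missing repeat would shift the mass by roughly 420 daltons, far beyond calibration error, and the empty-vector control addresses a coincidental host protein.

I would go ahead as planned. If all three cultures give the predicted mass and the control does not, I would be highly confident in the conclusion, with little risk that the handling has misled us.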